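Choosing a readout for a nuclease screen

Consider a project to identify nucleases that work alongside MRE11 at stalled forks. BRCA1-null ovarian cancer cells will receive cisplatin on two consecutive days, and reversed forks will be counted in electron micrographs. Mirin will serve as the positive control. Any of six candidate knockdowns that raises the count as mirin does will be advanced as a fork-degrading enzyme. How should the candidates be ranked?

First establish that there is degradation to screen for. In these pre-dosed cells, mirin restores reversed forks although DNA fibers show no loss. Infrequent reversal, which mirin could relieve by diverting forks from repriming, is likelier than resection below fiber resolution.

Run fibers with and without mirin on the screening schedule, and count daughter-arm gaps. If tracts hold, try the microscopy comparison in BRCA-proficient cells, where a rise favors diversion and no change is uninformative. Rank candidates as degrading enzymes only under a treatment that gives mirin-preventable shortening, such as a single 150 μM dose.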